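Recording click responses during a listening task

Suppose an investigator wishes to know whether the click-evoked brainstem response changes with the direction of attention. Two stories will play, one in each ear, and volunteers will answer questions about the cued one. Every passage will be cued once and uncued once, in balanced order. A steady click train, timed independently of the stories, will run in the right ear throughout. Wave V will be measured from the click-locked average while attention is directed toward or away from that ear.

Average the EEG on the click times, including clicks that fall within pauses in the stories. Filter the continuous recording at 30–2000 Hz, cut a short epoch around every click, and reject artifacts as usual. Form one average for each direction of attention, using similar numbers of epochs, and measure wave V in the same way in both.

Pauses matter when the speech itself serves as the regressor. The cortex reacts to half-second silences in an attention-dependent way, and because those silences are part of the regressor, deconvolution leaves a slow shift across zero lag that may be taken for a brainstem effect. Such analyses require the EEG to be zeroed during either talker's long pauses.

In this design, the stories merely occupy attention. Their pauses still evoke cortical activity, but it has no fixed timing relative to the clicks and therefore averages out. Masking would only discard usable epochs. Repeating the passages also keeps the acoustic background matched between conditions. Compare the ordinary click averages without a pause mask.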